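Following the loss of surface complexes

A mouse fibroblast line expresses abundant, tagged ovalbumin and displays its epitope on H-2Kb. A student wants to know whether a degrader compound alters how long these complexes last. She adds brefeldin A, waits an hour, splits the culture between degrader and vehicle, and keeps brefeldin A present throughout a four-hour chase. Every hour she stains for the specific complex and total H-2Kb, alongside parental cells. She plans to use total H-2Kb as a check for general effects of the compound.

Total H-2Kb is a poor negative control when peptides from a degraded protein can bring new class I molecules to the surface. Peptide supply can limit export, so an abundant antigen with a strong epitope may increase its presenting allotype as part of a specific response.

That process requires traffic out of the endoplasmic reticulum. Here brefeldin A blocks the route before the degrader arrives and throughout the chase. Newly loaded molecules stay inside, and the student's control is appropriate.

She should subtract the stained parental background from the specific signal, express each time point as a fraction of the starting value, and plot the logarithm of that fraction against time. If the plot is straight, the negative of its slope on a natural-log scale is the loss rate k, and the half-life is ln(2)/k. She then compares rates across independent cultures.

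Total H-2Kb may decline in both arms, but should do so equally if the compound has no general effect. A difference between arms calls for the ordinary checks of viability, staining and surface turnover.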